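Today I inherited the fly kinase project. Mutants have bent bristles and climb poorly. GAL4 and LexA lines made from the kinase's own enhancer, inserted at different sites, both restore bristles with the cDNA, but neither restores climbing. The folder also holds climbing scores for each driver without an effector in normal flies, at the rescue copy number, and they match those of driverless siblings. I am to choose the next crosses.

I should try drivers that cover more of the kinase's expression pattern. A gene's own enhancer fragment can mask rescue when the construct itself causes the defect, and that would show up as poor climbing in flies carrying only the driver. Ours climb normally at the relevant copy number, so missing cells are a reasonable reading. I will cross the cDNA to broad neuronal and muscle drivers in the mutant, then narrow down whichever works. If neither does, I will look at timing, dose, isoform and genetic background.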